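In cyclic, time-resolved small-angle neutron scattering, a crossed-wire detector can add its own modulation. Where beam leaks past the beamstop, expect oscillations approaching one part in a thousand, enough to exceed a weak polarization signal. They survive summing cycles and subtracting the cycle mean, and normalizing frames by a beam spot writes them into all your data. Plan to subtract an identically cycled blank as well.

The modulation comes from the detector system, and its phase steps regularly between rows. It is locked to the framing, probably through the readout. Spread along the wires is the likely reason for a time-dependent background that can rival the signal at low Q, although uneven polarization could contribute.

This holds for the D22 detector with 50 ms frames in a 10 s polarization cycle. Bright spots and weak signals probably carry the most risk, since radial averaging should largely cancel the pattern under even illumination.

If you seek parts in 10,000 with another detector or timing, measure a strong static scatterer such as water with your usual cycle, framing and beamstop, long enough to resolve your expected signal. If modulation is negligible in both bright pixels and radial averages, the detector itself needs no such correction.

1. Minimize beam leakage. Before treating a beam spot as a transmission monitor, compare its modulation with the expected transmission change. For 3 mm of 94% deuterated material, ΔT/T ≈ 0.1ΔP, where ΔP is the bulk polarization change from NMR. Spots can vary tens of times more.

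2. Measure a blank with the sample's microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. A dilute sample is workable but removes some signal. Matched solvent should avoid that loss, but check that it reproduces the beam-spot modulation.

3. For sample and blank on a common scale, calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where k indexes the M frames and brackets denote the cycle mean.

4. Calculate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).

5. Locate the artefact by mapping the phase, atan2(S,C), across bright pixels. Compare radial averages from strips crossing and avoiding the spots.

6. Subtract the blank's C and S from the sample's at each Q. This assumes a stable detector.

Blank subtraction is workable, though not shown to beat fitting the signal plus a background varying in Q and time, with ΔP constrained by NMR. Expect similar amplitudes from both, but somewhat different time constants. That is not a like-for-like comparison, because differences in Fourier smoothing and the assumed ΔP could explain the gap, so hold both fixed when cross-checking.

By default, subtract the cycle mean and the cycled blank, and never normalize by an unchecked beam spot.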